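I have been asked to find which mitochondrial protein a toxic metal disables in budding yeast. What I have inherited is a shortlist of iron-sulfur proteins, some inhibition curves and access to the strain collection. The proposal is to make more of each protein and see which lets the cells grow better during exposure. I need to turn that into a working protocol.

My instinct is to take the strain with the best mitochondria, but extra protein helps only if its activity is in short supply. A robust host could give me a false negative. Under copper, ferredoxin rescue shows in Hap1-defective BY4741 and is hidden in W303 or HAP1-complemented cells. Spare capacity is a plausible but unproven explanation, and one protein with one metal is a narrow basis. I will therefore favor BY4741, but pilot a likely target in both backgrounds. Even the direction may differ, as extra ferredoxin aggravates superoxide stress.

Would a sicker host be better still? I should not get there by stripping antioxidant defenses. Rescue can vanish without methionine sulfoxide reductases and reverse without Sod2.

For expression, I will use high-copy pCM190 with no doxycycline. The medium will be supplemented yeast nitrogen base with 2% glucose, where cluster assembly remains essential. Forcing respiration might change the limiting target.

Next I need a dose that distinctly slows vector controls while letting them divide. I will start exponential cells at OD600 0.1 and monitor treated and untreated cultures at 30°C on at least three independent occasions. Each rate is ln(2)/doubling time. I will report the improvement over vector both as measured and divided by fold overexpression from qRT-PCR.

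Hits, and negatives I care about, then get tested as partially functional alleles at a dose the parent scarcely feels. That would be my first choice if I were confined to a robust strain. I will also put HAP1 back to measure host dependence, without discarding hits that fade.

Protection could still come from a pathway neighbor. To show damage, I will load cells with iron-55, wash, incubate with and without metal, and count immunoprecipitated label relative to recovered protein. Last, I will ask whether overexpression restores something essential downstream, such as Rli1-dependent export of ribosomal subunits.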